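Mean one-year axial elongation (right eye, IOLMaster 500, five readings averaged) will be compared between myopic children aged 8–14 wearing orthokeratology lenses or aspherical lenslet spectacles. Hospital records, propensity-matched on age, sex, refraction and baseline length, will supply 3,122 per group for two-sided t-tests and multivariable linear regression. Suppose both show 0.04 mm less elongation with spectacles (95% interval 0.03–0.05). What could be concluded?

Both t-tests and linear regression rely on the estimated mean difference being approximately normally distributed. Individual elongation values may be skewed, but with 3,122 children per group, any plausible skew will have negligible influence on that approximation. Equal group sizes also protect the comparison against unequal variances, so the interval can be read as reported.

We would conclude that, in comparable children aged 8–14, lenslet spectacles were associated with 0.04 mm less mean elongation over one year than orthokeratology (95% interval 0.03–0.05 mm). This would be reported as a precisely estimated observational difference of modest clinical size, equivalent to roughly 0.1 dioptre.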